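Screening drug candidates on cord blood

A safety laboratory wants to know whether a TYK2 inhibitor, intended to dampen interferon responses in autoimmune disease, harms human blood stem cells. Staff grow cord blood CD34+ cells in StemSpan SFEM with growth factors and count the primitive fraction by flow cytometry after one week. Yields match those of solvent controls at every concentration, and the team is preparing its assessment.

The assessment should wait for a test in a second medium. SFEM contains albumin, and mouse stem cells grown in it differentiate rapidly amid accumulating inflammatory cytokines. These conditions can conceal a reliance on basal interferon signaling. If the cytokines supply a substitute signal, even a wide concentration range may show nothing.

Divide each cord unit among four conditions: solvent and drug in SFEM, and solvent and drug in an albumin-free polyvinyl alcohol (PVA) medium validated for human cells. Choose the dose by titration in PVA, and assay the supernatants to confirm that this medium is the less inflammatory one. Count absolute numbers of primitive cells on days 3 and 7.

For each unit and medium, divide the treated count by the solvent count to obtain R. Then test log(R in PVA) − log(R in SFEM) against zero across units. A negative difference means that SFEM understates the drug's effect.

Masking is not established for human cells, so this comparison is how the laboratory finds out. Its assessment should name the medium and reserve claims about function for transplantation.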